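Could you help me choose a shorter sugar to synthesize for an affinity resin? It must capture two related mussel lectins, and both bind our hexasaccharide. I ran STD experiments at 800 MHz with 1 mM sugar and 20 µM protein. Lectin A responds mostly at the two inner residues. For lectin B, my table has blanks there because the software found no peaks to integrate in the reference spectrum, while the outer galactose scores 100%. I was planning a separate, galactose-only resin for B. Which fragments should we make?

The blanks come from B's reference spectrum, which means that the inner signals were missing before any subtraction. Lack of contact would leave them visible. Exchange into a binding site, however, can broaden them beyond detection, even at your 50-fold excess and especially at high field. The galactose may score 100% merely because it survived, so your proposed resin could omit residues that B needs.

Resolve this before starting synthesis.

1. Measure the hexasaccharide alone at 800 MHz, matching buffer and temperature. Anything broad in this sample remains undetermined.
2. Superimpose each lectin's off-resonance spectrum on it, including a version acquired without a relaxation filter. Inspect widths and heights for all assigned protons, particularly those missing from your table.
3. For a lectin without marked selective broadening, compute (I_off − I_on)/I_off and scale to the largest value, preferably using initial build-up slopes. Slopes will not rescue the blanks.
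4. If B alone flattens the inner signals, abandon its percentages. Annotate those protons as "probably involved, STD unmeasurable," and separately annotate the sharp protons with clear STD.
5. Combine the annotations. The inner residues and the galactose would then all be likely participants, possibly through different registers or domains. Only a sharp residue without STD earns "no contact detected." Compare B with A in these qualitative terms.
6. Add a competitor or more sugar and look for the lines to sharpen. A temperature or field change also tests for exchange. This confirmation matters because the interpretation has limited direct support, and broadening does not measure affinity or distance. If all lines widen alike, investigate shimming, viscosity and aggregation.

If selective broadening is confirmed, make a fragment that retains both inner residues and the galactose. Trim only residues with no detected contact in either lectin, and verify binding before coupling. One resin may well serve both proteins.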